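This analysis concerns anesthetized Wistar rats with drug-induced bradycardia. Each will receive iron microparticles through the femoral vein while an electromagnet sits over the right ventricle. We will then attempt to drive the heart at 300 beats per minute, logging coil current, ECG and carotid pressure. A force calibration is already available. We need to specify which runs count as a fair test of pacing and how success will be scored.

The primary analysis will include only runs in which the field is fully off for most of every cycle. After steady collection during injection and for another 45 seconds, we will apply square pulses at double the collection current, with 40 ms on and 160 ms at zero. We will use a low-coercivity core and verify the zero on the current log.

Calibrated force will not qualify a run. Excitation seems to require particles to loosen and hit the wall again, so a holding current or brief gap can preserve both particles and peak force while almost eliminating capture. Runs with either feature will be reported separately. If they never capture, we will apply the specified pulses without another injection and attribute any recovery to the waveform.

The outcome will be the number of carotid pressure beats synchronized with pulses, because the ECG will be distorted. Capture that fades within about twenty seconds will still count as success, since some washout is expected. The impact explanation is inferred, and our timing may not be optimal.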